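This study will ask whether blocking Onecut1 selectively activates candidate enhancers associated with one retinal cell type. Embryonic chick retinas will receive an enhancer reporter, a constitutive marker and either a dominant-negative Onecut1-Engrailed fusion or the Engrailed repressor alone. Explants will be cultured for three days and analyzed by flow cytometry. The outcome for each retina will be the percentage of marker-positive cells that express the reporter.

Labeling every significant increase as selective could assign enhancers to a program on the strength of a response that unrelated enhancers share. This fusion raises several reporters about 2- to 4-fold, including bipolar-cell Chx10, while an enhancerless vector stays silent and gives no warning.

We will therefore run three reference enhancers from different unrelated cell types beside the candidates, under both effectors. All will share the candidates' backbone and give countable signal at harvest. Each reporter's fold change will be its mean percentage with the fusion divided by its mean with the repressor alone.

If all references stay flat, the ordinary comparison will stand. If they disagree, an independent knockdown will test whether important candidates rise through loss of Onecut1. If they rise together, we will first try dividing each candidate's fold change by theirs, also reporting undivided values because the shared rise may be real biology. A confidence interval wholly above 1 will show a larger rise, implying specificity only if the candidate shares the references' background. Candidates that merely match the references will not be called selective.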